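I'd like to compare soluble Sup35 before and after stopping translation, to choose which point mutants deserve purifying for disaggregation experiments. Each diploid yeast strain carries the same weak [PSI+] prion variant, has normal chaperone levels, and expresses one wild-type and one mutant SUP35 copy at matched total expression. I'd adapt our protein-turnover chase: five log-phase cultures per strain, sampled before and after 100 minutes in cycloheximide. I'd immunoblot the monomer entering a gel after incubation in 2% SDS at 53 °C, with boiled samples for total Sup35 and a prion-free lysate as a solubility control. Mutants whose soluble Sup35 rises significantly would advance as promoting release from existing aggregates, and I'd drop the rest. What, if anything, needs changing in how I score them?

Let's start with what that band contains. It's Sup35 that was soluble in the cell, plus anything SDS strips from aggregates at 53 °C. Its change over the chase reflects release, minus recapture and degradation, plus any change in how readily the aggregates dissolve.

Cycloheximide removes new synthesis as a source, and the boiled samples reveal overall loss. Matched expression, normal chaperones and a shared prion variant remove the obvious starting differences between strains. Five cultures should give a fair estimate of scatter.

What about recapture? Stopping translation doesn't stop fibre ends from taking up monomer. In a growing culture that keeps its prion, incorporation must exceed release, or the aggregates would be diluted away. So when synthesis stops, I'd initially expect soluble Sup35 to fall. A mutant could release substantially more than wild type and still stay flat, or just fall less. Requiring a significant rise would throw it away. A smaller fall could also mean poorer incorporation, so it wouldn't prove release, but purified protein is how you'd separate those.

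Then there's the 53 °C step. Wild-type aggregates may withstand it, but these incorporate mutant protein, and less stable aggregates are just what you're hoping for. If they dissolve in the tube, they're already counted as monomer at time zero, and real release adds nothing to the band. Alternatively, continued chaperone action during the chase could leave them more SDS-sensitive, raising the band without freeing anything in the cell. The prion-free lysate only shows that soluble protein enters the gel, and boiling only gives the total. Neither tests this, and subtracting time zero doesn't cancel a sensitivity that changes.

So the rule could misclassify mutants in both directions, and the false negatives would be lost for good. I'd keep the chase but change the scoring in two ways. Measure the soluble fraction in unheated, SDS-free lysates, using a spin hard enough to pellet small polymers, with the prion-free lysate showing recovery. Then compare each mutant's change with that of a matched [PSI+] diploid carrying two wild-type copies, instead of with zero. Advance those that gain more or lose less soluble Sup35 than that strain, and call them candidates for release until the disaggregation experiments decide.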